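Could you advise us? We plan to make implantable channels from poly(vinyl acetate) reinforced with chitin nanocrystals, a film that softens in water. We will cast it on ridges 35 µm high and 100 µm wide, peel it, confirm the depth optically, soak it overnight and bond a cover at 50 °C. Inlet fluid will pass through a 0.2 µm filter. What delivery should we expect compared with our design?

Most people would ask about particles clogging the inlet, but your filter covers that.

I am more concerned that your only inspection comes before the film has to bear anything while soft. A check made ahead of the real demand passes things that will later fail. Geneticists meet this when bacteria carrying harmful edits remain detectable at first, probably because they have enzyme capacity to spare, and then drop out over later generations.

Your optical depth is like their first count, with sealing and implantation still to come. I suspect that delivery will fall below design, and that you could wrongly blame the pump. I cannot give a figure for chitin.

With cellulose nanocrystals, cast channels copy the mold well but retain only 25–50% of their depth after soaking and bonding. Pressing the dried film on its mold at 90 °C for one hour preserves their shape. Even then, limited animal evidence indicates that 100 µm channels collapse once implanted, while 50 µm ones keep working.

Make pressed and unpressed pieces at both widths, seal them, and cut cross-sections. These should show whether your film needs pressing. Start implant trials with 50 µm channels, and confirm that they go on delivering fluid.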